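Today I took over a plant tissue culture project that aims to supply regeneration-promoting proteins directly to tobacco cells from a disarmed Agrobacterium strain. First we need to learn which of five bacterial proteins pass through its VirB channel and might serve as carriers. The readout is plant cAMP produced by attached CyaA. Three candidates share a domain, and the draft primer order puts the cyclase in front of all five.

I see why the order leaves the C-termini free, since type IV signals usually sit there. But some substrates only travel well with CyaA behind them, so I could discard a usable carrier despite a perfect blot. Could one of the three relatives settle placement for the others? No, because a common domain doesn't guarantee a common preference.

I'll order primers for ten fusions, covering both ends, and check expression. Either version qualifies a candidate if it repeatedly beats CyaA alone and drops clearly in a virB mutant. One silent version decides nothing.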